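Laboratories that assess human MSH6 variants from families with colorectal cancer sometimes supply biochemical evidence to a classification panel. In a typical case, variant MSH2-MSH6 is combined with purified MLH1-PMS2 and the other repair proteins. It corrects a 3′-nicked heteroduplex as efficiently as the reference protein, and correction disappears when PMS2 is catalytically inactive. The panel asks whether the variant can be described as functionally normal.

A report issued now could label a damaging variant as normal. At an ordinary salt concentration such as 100 mM KCl, a protein with impaired endonuclease activation can give full repair. That repair still depends on the endonuclease, so the PMS2 control offers no protection against this error.

First find the true salt concentration by multiplying each addition's concentration by its volume, summing, and dividing by the reaction volume. Include the protein storage buffers. Then compare variant and reference at totals of 100 and 140 mM KCl. At those same totals, measure nicking on a denaturing gel, leaving EXO1, RPA and polymerase out of the reaction. Using three or more experiments, divide the background-subtracted variant signal by the background-subtracted reference signal. Give the panel each ratio with its salt concentration, since a decline at higher salt indicates a defect.

These concentrations rest on limited yeast evidence. If the human reference loses activity at 140 mM, step down until it is preserved. Even a variant that passes throughout needs confirmation in cells.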